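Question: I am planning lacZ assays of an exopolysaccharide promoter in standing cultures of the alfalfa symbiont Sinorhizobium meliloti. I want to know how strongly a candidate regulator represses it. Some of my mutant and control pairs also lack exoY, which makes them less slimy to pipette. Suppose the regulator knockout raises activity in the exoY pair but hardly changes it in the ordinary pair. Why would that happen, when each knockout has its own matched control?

Best answer: Sharing a deletion does not guarantee that its influence cancels. In static, calcium-supplemented Vibrio fischeri ES114, losing LitR about doubles sypA reporter activity when both strains lack the polysaccharide gene sypQ, yet does very little when that gene is present. Your organism needs its own comparison.

The cause has not been worked out. Losing both regulator and polysaccharide might trigger extra transcription, or the sticky mutant's most active cells might escape sampling or lysis. Disagreement alone cannot separate these ideas.

Grow all four strains together under the conditions you care about, with biological replicates, and calculate knockout divided by control in each background. If the ratios differ, report both for now. Then try harvesting entire cultures, including film and wall growth. Break the cells mechanically, confirm lysis, and express activity per total protein.

If the gap closes from either direction, the routine assay was probably responsible, and you should use the whole-culture value. If it survives verified recovery, lysis and normalisation, describe ordinary cells with the ratio from the exoY-intact pair.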